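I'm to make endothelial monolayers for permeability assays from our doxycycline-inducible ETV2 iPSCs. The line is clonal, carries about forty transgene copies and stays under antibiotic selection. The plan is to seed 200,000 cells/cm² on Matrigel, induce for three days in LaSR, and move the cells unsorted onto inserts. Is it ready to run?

Most people would worry about silencing, but a high-copy clone under selection puts that low on my list. I'm more struck that we are forcing a fate in a medium borrowed from a different differentiation route. A transcription factor acts on cells that are also responding to their surroundings, and what suits one route can hinder another.

LaSR suits differentiation through mesoderm. With direct ETV2 induction it can leave only about a third of the cells CD31+CD144+, and I might mistake a mixed monolayer for leaky endothelium.

Base medium can decide purity, for reasons unknown: plain DMEM/F12 can exceed 90%, and adding insulin lowers that. Labs' results are mixed, so I'll first run both media and compare them by flow on day 3. I'll keep the dense seeding and give the nearly confluent test wells DMEM/F12 with only 1 µg/mL doxycycline. Their numbers will fall, so afterward I'll expand them on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.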